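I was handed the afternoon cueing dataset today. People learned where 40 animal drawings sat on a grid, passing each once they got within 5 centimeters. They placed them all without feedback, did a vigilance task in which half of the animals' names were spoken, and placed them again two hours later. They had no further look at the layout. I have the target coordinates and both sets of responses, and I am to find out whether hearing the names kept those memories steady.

These responses come from people who were told that nearly right was good enough. Someone who settles on a spot left of the otter's target tends to keep that spot. Hearing "otter" supplies no correction, so it presumably reactivates the same misplaced memory.

I therefore need each animal's drift, sqrt((x2 − x1)² + (y2 − y1)²), between the first and second tests. A response could travel along a circle around the target without its error changing at all, and no adjustment for baseline error would reveal that.

I'll prespecify drift as primary and final distance from the target as secondary. Guesses make useless anchors, so I'll remove first-test errors more than two standard deviations above each person's mean, then match named and unnamed animals on initial error.

Before looking at the cueing effect, I'll confirm that most people's average drift is smaller than their average final error, and fall back on error otherwise. Then I'll compute unnamed minus named drift per person and test against zero. Positive means steadier. I'll report accuracy beside it, because steadier need not mean more correct.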